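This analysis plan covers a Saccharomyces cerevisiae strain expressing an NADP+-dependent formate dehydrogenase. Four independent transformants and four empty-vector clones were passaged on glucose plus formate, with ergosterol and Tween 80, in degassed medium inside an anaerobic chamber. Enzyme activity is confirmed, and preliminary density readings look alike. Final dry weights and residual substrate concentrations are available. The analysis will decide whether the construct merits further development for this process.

We considered whether similar growth could conceal a benefit offset by oxidative damage. That concern applies to aerated cells, where formate inhibits respiration and surplus NADPH may increase reactive oxygen species. These cultures ferment without oxygen, so we will use the ordinary two-strain comparison, with no antioxidant groups.

The primary outcome will be final dry weight, with each independent clone counted as one replicate. We will take logarithms, estimate the difference between strain means with a 95% Welch confidence interval, and exponentiate to obtain a ratio. Dry weight per substrate consumed will be a secondary outcome, because density alone does not establish yield.

We define a useful improvement as 10%. If the entire interval lies above 1.10, development will continue. If it lies below 1.10, we will set the construct aside and investigate enzyme flux in living cells and ATP supply. An interval spanning that threshold will call for more clones.

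The decision will apply only to anaerobic operation. Aerobic evidence is mixed, so any later aerated process would need its own check of both strains with and without antioxidant.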